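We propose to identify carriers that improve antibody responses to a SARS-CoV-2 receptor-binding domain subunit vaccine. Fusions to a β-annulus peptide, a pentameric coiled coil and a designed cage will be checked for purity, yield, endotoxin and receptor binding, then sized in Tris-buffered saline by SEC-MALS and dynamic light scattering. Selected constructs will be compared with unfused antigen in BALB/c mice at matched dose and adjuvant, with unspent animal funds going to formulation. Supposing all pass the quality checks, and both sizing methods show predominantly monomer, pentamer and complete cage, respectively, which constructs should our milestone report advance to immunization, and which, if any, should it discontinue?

The pentamer and cage assemble as intended and pass quality control, so both merit immunization. The real decision concerns the β-annulus fusion, which looks like a failed particle.

A simple measurement error is unlikely. Size exclusion can dissociate weak assemblies through dilution, but dynamic light scattering involves no column and is very sensitive to large species. The fusion is probably mostly monomeric in Tris-buffered saline at the tested concentration. Purity and receptor binding also argue against degradation or gross misfolding.

Discontinuing it, however, would require that size in buffer predict antibody responses. That reasoning works best for stable particles, whose structure is much the same in the tube and the animal. The β-annulus is a short peptide from a plant virus capsid whose assembly depends on weak interactions, concentration and surroundings. Mixing with adjuvant, adsorption to a surface or crowding at the injection site could promote clustering that neither sizing measurement examined. The peptide might also alter antigen uptake or supply T cell help without forming a cage. Thus a monomeric result rules out a claim of preformed particles, but leaves improved immunogenicity a realistic possibility.

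The stated goal is better antibody responses, and the construct has already met the production criteria. Dropping it would free only one group's costs for formulation, at the risk of discarding a compact carrier likely to draw little antibody toward itself. Matched dose and adjuvant, together with the endotoxin checks, should make its comparison with unfused antigen interpretable.

The report should advance all three constructs alongside the unfused control and discontinue none, describing the β-annulus fusion as predominantly monomeric under the conditions tested. Its benefit remains uncertain, but there is good reason to think that sizing alone cannot exclude one, so binding and neutralizing titres should decide.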